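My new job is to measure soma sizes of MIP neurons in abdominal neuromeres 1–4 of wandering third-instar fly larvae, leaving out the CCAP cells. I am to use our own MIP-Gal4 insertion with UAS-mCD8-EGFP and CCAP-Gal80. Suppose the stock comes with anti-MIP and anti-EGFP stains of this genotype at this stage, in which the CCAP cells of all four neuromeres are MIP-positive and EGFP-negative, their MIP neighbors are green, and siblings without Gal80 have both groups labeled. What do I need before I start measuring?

My first thought is whether to swap the repressor. At this very stage, CCAP-Gal80 is known to leave some MIP-Gal4-driven EGFP in the CCAP neurons of these segments, while Burs-Gal80 and Pburs-Gal80 remove it. If I were designing the cross from nothing, I would pick a bursicon line and stain to confirm, so that stray CCAP somata stayed out of my size distribution.

But the stains that come with this stock are that confirmation. They use my insertion, my reporter and my stage, and they cover every segment I will measure. The MIP signal tells me that the cells are there. The siblings tell me that the driver labels them when Gal80 is absent. The green neighbors tell me that EGFP detection works and my targets remain in the pattern.

A different Gal80 line could only give me the same picture after several generations of crosses. I will keep CCAP-Gal80, collect wandering larvae, and measure the green somata in neuromeres 1–4 as planned.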